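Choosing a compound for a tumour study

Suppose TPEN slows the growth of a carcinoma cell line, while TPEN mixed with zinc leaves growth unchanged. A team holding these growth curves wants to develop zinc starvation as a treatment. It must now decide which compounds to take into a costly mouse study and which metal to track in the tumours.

First test whether removing copper alone slows growth. Compare vehicle, TPEN, the membrane-permeant Cu(I) chelator PSP-2, and PSP-2 preloaded with equimolar Cu(I), starting with 10 µM for five hours. Read viability in every group, and measure copper, manganese and zinc by inductively coupled plasma mass spectrometry. A negative PSP-2 result counts only if copper fell.

The existing curves cannot identify the metal. In aerated, zinc-free buffer, TPEN takes Cu(I) from a strong synthetic ligand as oxygen traps it as Cu(II). Zinc preloading blocks this, with slow zinc release the favoured explanation. TPEN also depletes copper and manganese in copper-loaded fibroblasts, where the copper could leave through the same oxygen trap or through direct binding of excess Cu(I). In carcinoma cells, the loss needs measuring before mice are ordered.

If PSP-2 mimics TPEN and its loaded form is inactive and nontoxic, pursue copper, allowing that zinc may contribute. Fund a zinc-starvation study only after checking copper and manganese and gaining independent support, such as from zinc transporter manipulation.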